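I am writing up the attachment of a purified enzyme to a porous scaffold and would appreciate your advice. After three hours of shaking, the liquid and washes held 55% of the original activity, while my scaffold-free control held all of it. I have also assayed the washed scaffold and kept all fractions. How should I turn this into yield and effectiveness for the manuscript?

Call that 45% loss an apparent yield for now. It may include unbound enzyme inactivated by shaking with the scaffold, something your control never encountered. Real binding could be around half as much, and effectiveness correspondingly double, although only your samples can establish the gap.

Confirm that nothing precipitated. Then quantify total protein before loading (P₀) and in the liquid plus washes (P₁), subtracting a blank of buffer shaken with scaffold. Publish (P₀ − P₁)/P₀ as yield. For effectiveness, divide the scaffold's total units by (P₀ − P₁) × a₀, where a₀ is the original U/mg.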